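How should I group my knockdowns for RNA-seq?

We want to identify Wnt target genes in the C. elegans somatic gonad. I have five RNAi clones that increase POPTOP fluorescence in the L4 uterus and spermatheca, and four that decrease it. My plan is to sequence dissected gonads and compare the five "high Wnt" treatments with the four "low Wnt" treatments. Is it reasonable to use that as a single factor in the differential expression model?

Validate those groups before sequencing. In this tissue, POPTOP can go up with nuclear POP-1, and removing the activator LIT-1 raises it about two- to threefold. Your bright group could mix stronger signaling with failed POP-1 export, canceling or reversing the expression differences you want.

1. Check your own strain, since not all labs get the same result. Expect about tenfold dimming from sys-1 RNAi, and brightening from a temperature-sensitive lit-1 mutant shifted for the last day. Calculate (sample − background)/(matched control − background), and base cutoffs on control scatter.
2. Rename your groups "reporter up" and "reporter down."
3. Repeat the bright knockdowns with pop-1 or sys-1 also reduced, putting both fragments in one vector. The increase should vanish, although this establishes only dependence on those factors.
4. Examine GFP::POP-1 and LIT-1::GFP in the uterus and spermatheca. Increased nuclear POP-1 with decreased LIT-1 suggests an export defect. Whole-worm blots can hide such local changes.
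5. Score seam cells after treating mothers, weakening the RNAi for essential genes. Normal animals have 16 per side. Fewer suggests the unsignaled anterior fate, while loss of POP-1 repression gives around 40.
6. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. Expect about 0.75 normally, and values near 1 when asymmetry is lost.
7. Assign sequencing groups from localization and fate together. This is the decisive step. A bright knockdown with excess nuclear POP-1 and missing seam cells may have reduced signaling, so keep it out of "high Wnt." Omit uncorroborated clones from the contrast.

I would also model each knockdown separately before pooling. Seam fate is indirect evidence about the gonad, and either too much or too little LIT-1 can reduce the count. Nor can brightness replace POP-1 imaging: the relationship is correlative, increased SYS-1 remains possible, and depleting the export partner WRM-1 slightly dims the reporter.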